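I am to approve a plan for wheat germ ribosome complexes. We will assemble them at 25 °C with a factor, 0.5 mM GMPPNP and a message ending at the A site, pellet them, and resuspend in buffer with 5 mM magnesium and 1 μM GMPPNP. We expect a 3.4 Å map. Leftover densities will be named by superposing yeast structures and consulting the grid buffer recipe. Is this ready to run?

The naming step considers only the last solution the particles will see, although they meet a much richer one earlier, while one of their binding sites stands empty. An unoccupied pocket can take up a small molecule that resembles its usual partner, and changing the buffer needn't remove it. Some liquid always travels with a pellet, and bound molecules may leave slowly.

Here the short message will leave the entry channel bare, with stacking surfaces and basic residues that could suit GMPPNP. If a nucleotide settles there, our superposition will offer whichever flexible yeast domain lies closest, and we could describe a factor contact that doesn't exist. The evidence for such retention is tentative and comes from mammalian ribosomes, so for wheat it is only a suspicion.

I'll approve the preparation but change the assignment step, because a nominal 500-fold dilution doesn't take GMPPNP off the candidate list. We'll size any channel density against a nucleotide elsewhere in the map. If it is isolated and about that big, we'll fit GMPPNP first, looking for a stacked base and phosphates near basic residues or magnesium. Then we'll compare other additives and ions, refining against one half-map and checking against the other. A preparation with the analogue omitted or replaced would test the assignment directly. If the fit holds, we'll call it a probable reconstitution artifact and state the 0.5 mM assembly concentration.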